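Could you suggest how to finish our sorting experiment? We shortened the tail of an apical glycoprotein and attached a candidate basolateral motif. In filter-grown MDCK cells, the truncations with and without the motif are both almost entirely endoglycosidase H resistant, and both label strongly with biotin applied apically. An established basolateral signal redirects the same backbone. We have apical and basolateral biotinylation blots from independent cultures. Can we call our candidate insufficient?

Yes, provided quantification agrees. A motif can falsely appear inactive when cutting at a transmembrane helix removes the neighboring basic residue and traps the protein in the endoplasmic reticulum. Your mature glycans and surface labeling show that these proteins get out, so junction repairs are unnecessary.

For each culture, divide basolateral signal by the sum of apical and basolateral signals, after subtracting background. Compare the candidate with both controls. If it produces no shift from the plain truncation, conclude that it is insufficient for basolateral sorting in this backbone.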